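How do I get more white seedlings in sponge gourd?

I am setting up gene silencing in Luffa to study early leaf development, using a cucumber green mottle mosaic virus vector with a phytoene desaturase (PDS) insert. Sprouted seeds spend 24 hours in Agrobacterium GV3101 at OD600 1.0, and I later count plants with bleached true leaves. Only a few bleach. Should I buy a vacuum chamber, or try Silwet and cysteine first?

Try fewer bacteria before either. OD600 1.0 is customary for leaf infiltration, but when seeds sit in the suspension for many hours, silencing often peaks at a much lower density. Overshooting can reduce success severalfold. Stress or plant defences may be responsible, although the cause is unproven.

A sensible starting point for cucurbits is 0.4. That value rests on thin evidence and may not be best for Luffa, so bracket it as follows.

1. Grow the PDS and empty-vector strains with the appropriate antibiotics at 28°C for about 24 hours.
2. Pellet the cells and resuspend them in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.
3. Prepare each strain at OD600 0.2, 0.4, 0.6, 0.8 and 1.0. Stock volume equals final volume times target OD, divided by stock OD. Thus, 20 mL at 0.4 takes 5 mL of a stock at 1.6 and 15 mL of buffer.
4. Soak replicate batches of germinated seeds for one day, keeping the time identical, and sow. Leave out vacuum, wounding, Silwet and cysteine, because soaking alone can be enough.
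5. Record survival and true-leaf bleaching. Look at both two and three weeks, which are the approximate scoring times for melon and bottle gourd respectively.
6. Compare each batch with the empty vector at the same density. Heavy, prolonged inoculation can itself produce symptoms that resemble bleaching.
7. Pick the density with the most usable silenced seedlings per seed treated. Counting only survivors would hide any losses.
8. Check knockdown by RT-qPCR in the leaves you intend to study, at the age you need them. The share of white plants does not tell you how far the transcript has fallen.

Consider harsher delivery only if the best density still gives too few plants. Titrate again if you change cultivar or delivery method, since some systems favour 0.5–0.8 or tolerate a broad range.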